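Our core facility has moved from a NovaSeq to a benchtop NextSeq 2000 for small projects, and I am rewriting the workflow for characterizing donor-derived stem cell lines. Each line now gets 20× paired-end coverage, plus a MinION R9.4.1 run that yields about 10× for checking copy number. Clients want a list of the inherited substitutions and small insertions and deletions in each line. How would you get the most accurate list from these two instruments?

Most people would first feed both runs to a joint neural caller, reasoning that 30× in total must beat 20×. Here that is likely to roughly double the error. Your NextSeq reads already support good genotypes, whereas sparse MinION reads disagree about indel lengths in homopolymers and short repeats. Training on that coverage mix does not make a caller immune, and neither does changing Illumina instruments.

Build the workflow around measured depth.

1. At your present yields, produce the list from the NextSeq reads only.
2. If a line falls below roughly 15× Illumina, use both platforms.
3. If Nanopore reaches about 20× alongside your 20× Illumina, expect a modest overall gain from combining, but still prefer Illumina for indels. Validate any merged list separately.

These cutoffs rest on limited evidence, and other facilities' outcomes are mixed. Before release, thin a reference sample that the model never saw to your depths and call it all three ways. For SNPs and indels separately, divide the joint error, 1 − F1, by the better single platform's error. Combine only where the result is below one.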